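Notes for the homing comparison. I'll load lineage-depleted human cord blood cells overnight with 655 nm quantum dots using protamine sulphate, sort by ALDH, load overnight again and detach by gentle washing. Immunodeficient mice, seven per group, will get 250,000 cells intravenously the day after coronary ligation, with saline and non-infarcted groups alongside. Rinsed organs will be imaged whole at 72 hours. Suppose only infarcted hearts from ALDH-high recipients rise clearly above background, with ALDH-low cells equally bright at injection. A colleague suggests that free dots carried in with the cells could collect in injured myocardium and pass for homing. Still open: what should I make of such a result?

Quantum dot loading is best suited to adherent, actively endocytic cells, which internalise the label and tolerate thorough rinsing. Cord blood progenitors are small, weakly adherent and less endocytic, so gentle washing could leave some protamine-dot complexes free or stuck to their surfaces. Infarcted myocardium has leaky vessels and abundant phagocytes, making the colleague's mechanism reasonable.

However, the ALDH-low cells undergo the same loading and washing, start equally bright and enter equally injured animals. Free dots should light up those hearts too. To explain the result, the ALDH-high preparation would need to carry or shed substantially more loose label despite identical handling, and nothing here suggests that. The dark ALDH-low infarcts put passive accumulation near background.

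A separate limit is that dots outlast their carriers. Some signal at 72 hours could come from cells that arrived and then died, which affects claims about survival but still reflects arrival.

The result should therefore be read as preferential homing to, or retention in, injured heart by ALDH-high cells, with free dots an unlikely explanation. It does not exclude a few ALDH-low cells below the detection limit. Human-specific staining of sections would be needed to extend the claim to intact, engrafted cells.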